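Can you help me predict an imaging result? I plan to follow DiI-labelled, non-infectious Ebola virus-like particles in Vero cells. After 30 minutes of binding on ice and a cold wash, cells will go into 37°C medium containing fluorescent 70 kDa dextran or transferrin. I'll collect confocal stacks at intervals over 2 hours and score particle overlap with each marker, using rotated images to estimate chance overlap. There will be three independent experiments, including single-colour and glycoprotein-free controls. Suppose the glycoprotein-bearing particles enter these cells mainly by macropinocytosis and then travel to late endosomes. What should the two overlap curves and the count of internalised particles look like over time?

I picture the cell after half an hour on ice: endocytosis has stopped, its membrane has stiffened and some microtubules have disassembled, while particles wait on its surface. Warm medium restores ruffling and microtubule growth within minutes. To change the prediction, cold damage would have to persist through much of the two hours, which is unlikely after such a brief chill. I expect only a short lag.

A bound particle is then swept into a macropinosome along with the medium. Dextran is present from rewarming, so the two are enclosed together and travel towards late endosomes. Transferrin enters through clathrin-coated pits and recycles. It could meet particles briefly in early compartments, but it would have to stay with them to mimic the dextran curve, and recycling prevents that.

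If the particle eventually fuses, its DiI spreads into the endosomal membrane and may brighten. The spot generally remains visible, so this shouldn't erase the uptake signal, although several particles sharing an endosome will count as one.

I therefore expect dextran overlap to start near the rotated-image value, climb over roughly 10–60 minutes and level off well above chance, staying high because dextran also reaches late endosomes. Transferrin overlap should remain near chance, perhaps with a small early bump. The internalised count should rise from about zero after a short lag, then plateau at roughly 60–120 minutes as the bound pool runs down, possibly dipping as spots merge. Glycoprotein-free particles should give substantially fewer internalised, dextran-positive spots.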